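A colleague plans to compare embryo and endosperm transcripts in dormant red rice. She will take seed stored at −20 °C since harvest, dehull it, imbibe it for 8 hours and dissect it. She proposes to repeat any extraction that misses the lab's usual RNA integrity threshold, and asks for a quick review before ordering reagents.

Her rule is sound. I would question it if she were including warm-afterripened seed, because in one red rice, if not more, 16 weeks of dry storage at 30 °C lowers the RNA Integrity Number of imbibed seeds by about two units without impairing germination. A routine threshold can then exclude a whole treatment. Her seed, however, has been frozen throughout, so afterripening cannot explain a poor score. She should order the reagents, keep the threshold and repeat failed extractions as proposed.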